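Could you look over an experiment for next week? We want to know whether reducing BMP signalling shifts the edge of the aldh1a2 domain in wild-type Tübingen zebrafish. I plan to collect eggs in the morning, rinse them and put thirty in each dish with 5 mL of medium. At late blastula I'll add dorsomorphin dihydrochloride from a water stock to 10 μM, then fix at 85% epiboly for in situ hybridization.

Add one step: take the chorions off before you dose. This treatment moderately dorsalizes dechorionated Tübingen embryos, but its effect is greatly reduced in intact ones. That reduction is less certain than the activity without chorions, but it could leave you with an unchanged domain and the wrong answer.

Make the stock at 10 mM in water and keep aliquots at −80°C. Dechorionate all the embryos by the same method, controls included, and move them to agarose-coated dishes. At late blastula, add 5 μL of stock to each 5 mL treatment dish and 5 μL of water to each control. Leave them in these solutions until you fix.

Stain for cyp26a1 as well as aldh1a2. Expect strong aldh1a2 to extend towards the ventral midline and ventral cyp26a1 to disappear. Score that ventral domain specifically, since the margin and anterior neurectoderm also express cyp26a1.

If you ever run an intact dish and see little change, repeat at 10 μM with the chorions off before using more drug or accepting the result.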